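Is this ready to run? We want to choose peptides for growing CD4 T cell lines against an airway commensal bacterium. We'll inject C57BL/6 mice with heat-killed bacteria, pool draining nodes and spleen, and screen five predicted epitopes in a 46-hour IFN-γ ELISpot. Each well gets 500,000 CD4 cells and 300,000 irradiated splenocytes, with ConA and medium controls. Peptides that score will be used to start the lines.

Best answer: Look at what a candidate must do to survive. It has to be individually visible within a response raised against hundreds or thousands of proteins. Filters like that favour whatever is already common, and because the response probably fans out over many epitopes, perfectly real specificities can stay too rare to register.

Your five peptides might each have just a few responders in a well. ConA would look fine, and you would drop epitopes that could have supported good lines. Evidence on how often this happens is thin, but even an epitope that T cells recognise during mucosal colonization can be missed.

So swap the antigens before you start. Put peptide in the mouse to build up the cells, and whole killed bacteria in the wells to test natural processing. Use one group per peptide, since bacterial recall can't tell you which member of a pool worked, and give 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. Harvest on day 12 and keep your plating numbers. Run peptide-only wells at 25 µg/mL next to a bacterial titration around 10⁸. After subtracting medium counts, start lines from candidates that outperform adjuvant-only mice with both antigens.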